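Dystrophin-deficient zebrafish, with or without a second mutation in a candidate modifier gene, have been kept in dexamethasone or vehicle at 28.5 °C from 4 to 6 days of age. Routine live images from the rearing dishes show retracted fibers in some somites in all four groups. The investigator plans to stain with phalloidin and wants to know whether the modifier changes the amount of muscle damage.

A fiber detaches when its load exceeds its attachment strength, so counts reflect both weakness and use. With steroid atrophy alone, quiet larvae probably stay below that threshold, and an hour awake at 39 °C helps reveal their fragility. Here, fibers already retract in the rearing dishes. Everyday load therefore exceeds the threshold, and direct counts can register a difference. It follows that no heating is needed. Anesthetize, fix in 4% paraformaldehyde, stain, and count detached fibers per larva blind. Compare severity classes between genotypes within each treatment by chi-square test, or an exact test if counts are sparse.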